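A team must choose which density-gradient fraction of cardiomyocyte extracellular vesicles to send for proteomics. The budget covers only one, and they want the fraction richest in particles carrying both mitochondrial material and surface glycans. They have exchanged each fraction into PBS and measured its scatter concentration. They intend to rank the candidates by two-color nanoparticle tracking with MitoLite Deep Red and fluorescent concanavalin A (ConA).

Incubate with MitoLite before any ConA enters the tube. The reason follows from how the ranking score arises.

A particle scores as double positive only if both labels are detected. If D is the share that would score without interference, then approximately:

Observed share = D × R(MitoLite) × R(ConA).

Each R is the retention of that label's detection during dual staining. Different targets tempt us to set both to one, yet simultaneous addition can bring R(MitoLite) near zero. The ranking would then reflect noise or unequal interference. The product assumes independent, uniform losses, so use it to understand the bias rather than to correct counts. We must keep both retentions high and measure them.

1. Titrate the dyes individually, avoiding saturation and particles in dye-only blanks.
2. Combine 1 µL of MitoLite working solution with 10 µL of vesicles at about 1 × 10¹⁰ particles/mL. Incubate in darkness at room temperature, provisionally for one hour.
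3. Without washing, add 1 µL of ConA. At about two hours overall, dilute to 1 mL with PBS and measure scatter and both colors.
4. Before ranking, compare unstained, single-stained, simultaneous and sequential aliquots of one preparation, matched in volume, concentration and each dye's exposure. The supporting evidence is narrow and unconfirmed by other techniques.
5. For each channel, calculate f = fluorescent concentration / scatter concentration, then R = f(dual) / f(single). Expect sequential staining to preserve roughly two thirds or more. If losses exceed replicate variation, extend the first incubation or cut ConA. Check R for each candidate, since unequal losses could swap close ranks.
6. Look for aggregation by comparing scatter sizes and counts with the unstained aliquot.
7. Expose an aliquot to 0.5% NP-40 for 30 minutes before dilution. Colocalization should vanish. ConA signal can persist, and alone proves neither vesicle identity nor endoplasmic reticulum origin.
8. Report double positives against each fluorescence channel separately, then rank candidates by double positives per scatter particle.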